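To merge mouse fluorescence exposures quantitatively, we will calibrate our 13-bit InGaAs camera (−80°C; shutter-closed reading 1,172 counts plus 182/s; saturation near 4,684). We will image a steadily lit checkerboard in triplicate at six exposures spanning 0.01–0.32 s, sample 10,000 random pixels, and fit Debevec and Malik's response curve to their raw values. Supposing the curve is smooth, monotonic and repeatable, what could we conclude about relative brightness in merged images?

Debevec and Malik's method assumes that pixel value depends only on brightness multiplied by exposure time. For a linear sensor receiving a light signal of S counts/s, the raw value here is 1,172 + (S + 182)t.

The fixed offset might seem to spoil the fit, but a freely shaped response curve can absorb it, provided smoothing does not flatten the steep region just above 1,172 counts.

The dark current matters differently. It grows with exposure exactly as light does, so the curve can be smooth, monotonic and repeatable while the recovered brightness is proportional to S + 182. Although it contributes only 58 counts at 0.32 s, its share depends on the signal, and exceeds 10% below about 1,800 counts/s. Regions at 10,000 and 5,000 counts/s would give a nearly correct ratio of 1.96, but regions at 2,000 and 200 would give 5.7 instead of 10.

The merged images should therefore preserve brightness order and approximate ratios between bright regions, but will compress ratios involving dim tissue, however good the curve looks. For quantitative merging, subtract exposure-matched dark frames from both checkerboard and mouse images, exclude saturated and noise-floor readings, and refit.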